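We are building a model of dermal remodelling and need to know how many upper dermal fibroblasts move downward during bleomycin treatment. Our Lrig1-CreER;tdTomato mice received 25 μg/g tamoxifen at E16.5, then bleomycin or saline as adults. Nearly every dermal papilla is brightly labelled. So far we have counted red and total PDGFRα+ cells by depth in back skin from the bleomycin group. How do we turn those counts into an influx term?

Counting every red reticular fibroblast as an arrival would inflate the influx, and could create one where none exists.

Consider how those cells arise. Sparse E16.5 induction marks mainly arrector pili and dermal papilla. Efficient induction also marks many sheath cells, reticular fibroblasts and occasional Sca1+ cells in the fat, without any treatment.

Let N be the number of reticular PDGFRα+ cells counted, R the red ones among them, and b the fraction that would have been red anyway. The starting pattern supplies bN red cells. If treatment produces a net excess X, then:

R = bN + X, so X/N = R/N − b.

The hasty calculation assumes b = 0. Instead, estimate b by averaging R/N across identically induced saline mice, matched for age and hair cycle stage. Uninduced mice cannot supply it, because they measure only leakiness. Existing evidence is too limited to provide a standard value.

Calculate the difference between group means, with uncertainty based on animals. Even a clear excess could reflect proliferation or selective survival, so examine both before entering it as migration.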